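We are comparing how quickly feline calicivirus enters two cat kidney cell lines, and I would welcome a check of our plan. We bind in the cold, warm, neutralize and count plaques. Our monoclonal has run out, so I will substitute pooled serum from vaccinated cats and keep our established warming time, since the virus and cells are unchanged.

Remeasure the interval, because the antibody helps determine it. With astrovirus 1, serum can roughly double the half-escape time relative to a monoclonal, and both can lag behind genome release. That factor may not transfer, and some viruses escape within minutes. Fix the serum dilution, exposure and temperature, then sample your reference line at 0, 5, 10, 20, 60 and 180 minutes. Zero should yield almost no plaques. Widen the range until warmed samples straddle half the no-serum count, interpolate, and compare both lines there, each against its own no-serum wells.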